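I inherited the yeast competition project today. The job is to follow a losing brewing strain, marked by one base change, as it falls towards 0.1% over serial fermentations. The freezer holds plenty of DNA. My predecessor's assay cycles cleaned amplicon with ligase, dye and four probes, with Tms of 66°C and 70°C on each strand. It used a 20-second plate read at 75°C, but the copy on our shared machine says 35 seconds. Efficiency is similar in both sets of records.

My first instinct is to ignore those fifteen seconds, since the probes should be melted. But Tm is only a midpoint, and the ligase is still working. It could be sealing briefly paired probes at every read, and I would mistake the amplified result for lingering yeast. Even ten seconds more can raise the floor about threefold. Matching efficiencies tell me nothing about that.

The probes already have one lower-Tm partner per strand, so timing comes first. I'll try 15, 20 and 35 seconds, dropping any that this machine cannot read reliably. I need my own comparison because the explanation is inferred and may not carry over to this SNP.

Each plate gets assembled cold, with strain mixtures and about 25 samples of the winning strain alone. I'll regress Ct on log10(frequency) for intercept a and slope b, then use the winner-only mean m and standard deviation s in 10^((m − ks − a)/b). Setting k to 3 gives detection, and 10 gives quantification.

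I'll lock in whichever timing gives the lowest limits and check known genomic blends before thawing the time course.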